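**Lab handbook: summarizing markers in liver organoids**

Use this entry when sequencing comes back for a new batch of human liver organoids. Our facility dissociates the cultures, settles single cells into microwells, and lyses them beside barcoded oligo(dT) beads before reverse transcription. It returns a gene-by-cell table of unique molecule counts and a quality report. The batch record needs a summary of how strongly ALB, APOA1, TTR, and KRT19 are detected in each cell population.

1. **Use the delivered gene counts as your starting point.** Our beads capture RNA by its poly(A) tail, so there are no separate probe contributions to inspect. Dropping weak probes and averaging the others is an option for assays such as Flex, where a gene's total sums several probes and one may provide nearly all of it. That cause of imbalance is absent here.

2. **Remove empty wells, damaged cells, and likely doublets.** These can distort population averages or suggest mixed identities. Choose thresholds from the batch's own distributions, because healthy hepatocyte-like cells can be rich in mitochondrial RNA.

3. **Normalize for library size.** Divide each count by the cell's total and multiply by 10,000, so that deeply sequenced cells do not dominate. Use log(1 + value) for clustering and display.

4. **Cluster and annotate with several markers per population.** A single abundant transcript can also appear through ambient RNA.

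5. **Record each marker's mean and detection fraction.** Together they distinguish widespread expression from a few strongly positive cells.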